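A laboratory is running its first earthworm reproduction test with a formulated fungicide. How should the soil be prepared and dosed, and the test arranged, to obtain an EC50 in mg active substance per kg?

Follow OECD 222 with Eisenia fetida or E. andrei, mixing the fungicide evenly through artificial soil and expressing doses per kg of dry soil.

- Prepare soil from 10% sphagnum peat, 20% kaolin and about 70% quartz sand by dry weight, adjusting to pH 6.0 ± 0.5 with calcium carbonate. Using 5% peat is common for lipophilic substances (log Kow above 2). Measure water holding capacity, and pre-moisten a few days ahead with half the final water.
- Run a two-week range-finder at 0.1, 1, 10, 100 and 1000 mg a.s./kg. Then choose eight concentrations spaced by no more than 1.8-fold, with four replicates each and eight controls. Extend well below lethal levels, since reproduction is usually more sensitive.
- Convert using the assayed content of your pack, since any error in the label figure shifts every dose and the EC50. Failing that, use the lot's certified content and report doses as nominal. For example, 10 mg a.s./kg in 2.5 kg of dry soil needs 100 mg of a 25% w/w product. Liquids labelled in g/L also need the density if weighed.
- Disperse the product in the remaining water, keep it stirred, and mix thoroughly into each batch to reach 40 to 60% of holding capacity. Work from controls upwards and freeze samples for analysis.
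- Give each vessel 500 g dry equivalent and ten acclimatised, clitellate adults weighing 300 to 600 mg. Randomise at 20 ± 2°C with 16 hours of light at 400 to 800 lux. Feed about 5 g of dried manure, moistened, weekly and replace water by weight.
- Remove, count and weigh adults on day 28, feed once more, and count juveniles on day 56. A water bath warmed from 40 to 60°C drives them to the surface.

Controls must produce at least 30 juveniles per vessel, with a coefficient of variation no higher than 30% and adult mortality no higher than 10%. Include carbendazim or boric acid as a reference, and fit a log-logistic curve to juvenile counts for the EC50 and its 95% confidence interval. Practise extraction beforehand, checking recovery by hand sorting.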